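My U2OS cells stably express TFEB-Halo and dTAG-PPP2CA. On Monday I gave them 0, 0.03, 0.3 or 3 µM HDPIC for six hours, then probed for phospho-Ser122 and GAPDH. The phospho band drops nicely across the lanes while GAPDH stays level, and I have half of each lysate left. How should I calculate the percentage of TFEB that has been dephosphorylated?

Most people would divide phospho-Ser122 by GAPDH and report the drop from vehicle. That counts missing TFEB as dephosphorylated TFEB. It matters here because HDPIC, a chloroalkane, can make TFEB-Halo progressively scarcer without changing its mobility.

Run your remaining lysate for total TFEB beside a lambda phosphatase-treated sample, which should migrate about 20 apparent kDa lower. Box the full smear. Total/GAPDH tells you how much protein survives. With R as phospho/total, the percentage decrease at your site is 100 × (1 − R treated/R vehicle).

Next, repeat the doses in expression-matched H118Q and dTAG-only lines. Believe the percentage only if the decrease requires HDPIC and active PPP2CA. If all three lines simply lose signal, report depletion.

Such a result would not rule out your enzyme. PPP2CA can dephosphorylate TFEB within about half an hour when joined to it non-covalently through bromoTAG and dTAG. Rebuild with those tags, begin with 100 nM BDPIC for two hours, and keep all three lines, because a bridge has to be proven on each target.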